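To measure how well silenced DNA is protected in living yeast, researchers switch on a foreign polymerase and see how much it transcribes. Protection is strong at two hours but looks feeble after continuous induction, possibly because the polymerase exploits brief openings over generations. In general, a late reading is a poor record of a state that does not last.

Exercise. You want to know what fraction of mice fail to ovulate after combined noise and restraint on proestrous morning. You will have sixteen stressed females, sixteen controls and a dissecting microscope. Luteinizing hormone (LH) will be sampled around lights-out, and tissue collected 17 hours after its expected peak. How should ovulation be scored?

Solution. A long unobserved interval separates treatment from inspection, which gives early evidence time to disappear. Stress starts the clock, as induction does in yeast, and the short-lived state is the presence of oocytes in the ampulla, where they are customarily counted. Some stressed mice have oocytes beyond it by morning, probably through early ovulation. Counting only there would inflate the failure rate.

The yeast assay needs an earlier sample. Here, the oocytes can still be found, so extend the dissection. An empty ampulla does not prove failure, even with flat evening LH.

Remove each oviduct with its ovary and a short piece of uterus, and examine it in buffered saline. Confirm that controls have cumulus-enclosed oocytes in swollen ampullae. Puncture swollen ampullae and count. Where one is unswollen or empty, open the whole oviduct with fine needles. Record number and position, then classify each mouse as normally timed (ampullary oocytes), probably early (oocytes further down), or without detected ovulation (both oviducts completely empty).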